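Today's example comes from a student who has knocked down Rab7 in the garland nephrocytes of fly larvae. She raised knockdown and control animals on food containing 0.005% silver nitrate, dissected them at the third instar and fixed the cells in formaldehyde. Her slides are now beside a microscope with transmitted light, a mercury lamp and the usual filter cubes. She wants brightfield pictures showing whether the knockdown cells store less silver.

Before taking those pictures, she should develop the granules with ultraviolet light. Untreated silver inclusions can be merely yellowish, so even healthy cells may look nearly empty. UV turns them permanently brown. She should focus in brightfield, illuminate through the DAPI cube for about 10 seconds, then return to brightfield and photograph. Every cluster in both genotypes gets the same timed dose through the same objective, however empty it looks, because colour also reflects light history. That duration is only a working value, so she should check on a spare control that darkening has finished.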